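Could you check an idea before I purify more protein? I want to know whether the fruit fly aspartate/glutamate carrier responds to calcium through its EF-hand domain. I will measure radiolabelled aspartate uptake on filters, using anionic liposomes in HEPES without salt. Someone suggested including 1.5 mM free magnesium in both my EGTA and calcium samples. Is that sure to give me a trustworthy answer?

No, it is not guaranteed, although you should do it. With human citrin in this kind of assay, chelating calcium without a replacement can eliminate uptake. Calcium then restores activity even without the sensor domain, imitating regulation. Magnesium gives citrin full transport and removes that effect. Why cations are needed is unresolved, as is the amount required. For your fly protein, treat false activation as a risk and test the remedy.

1. Remove leftover calcium. One option is Chelex 100 at 3 g/L for the buffers, before any magnesium is added. Hold the protein in 50 mM each of EGTA and EDTA for 30 minutes, then desalt into detergent buffer containing 5 mM EGTA. This step offers no protection against the artefact.

2. Find out whether your preparation is affected. Divide one batch of liposomes among EGTA alone, EGTA with excess calcium, EGTA with 1–2 mM free magnesium, and EGTA with both. Full transport in EGTA alone means it is unaffected.

3. For the main experiment, form the liposomes with 5 mM EGTA and 3 mM MgCl₂. Use an assay buffer of 20 mM HEPES, pH 7.4, 5 mM EGTA and about 1.5 mM free magnesium.

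4. Measure uptake with no added calcium and with 1 mM free calcium, roughly 6 mM total. Allow for binding to EGTA so that free magnesium is equal, and adjust both solutions to the same pH.

5. Run a carrier lacking the EF-hand domain in both solutions. Truncation can weaken transport, so confirm that it is active. If it responds too, that response does not require the domain.

6. Add a folded mutant of the calcium site. Full activity would argue against magnesium merely taking calcium's place there.

If magnesium rescues uptake and calcium adds nothing, do not claim regulation. If calcium still helps, increase the magnesium. Conclude that the EF-hand domain regulates transport only when the response remains and your active truncated carrier lacks it.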